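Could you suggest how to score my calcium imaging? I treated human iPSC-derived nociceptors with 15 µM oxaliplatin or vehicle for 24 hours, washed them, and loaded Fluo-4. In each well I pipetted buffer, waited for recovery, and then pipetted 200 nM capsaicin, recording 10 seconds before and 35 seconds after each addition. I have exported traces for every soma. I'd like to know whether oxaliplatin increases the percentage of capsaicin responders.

Use each well's buffer recording to set its cutoff, but limit how high that cutoff can go. Oxaliplatin can make nociceptors respond to pipetting itself. Those transients inflate an ordinary buffer cutoff, so sensitized wells may appear unchanged or even less responsive.

1. Measure ΔF for both additions as the smoothed peak minus the preceding baseline.
2. Before comparing groups, pool the vehicle wells' buffer values. Choose one ceiling, C, above their noise and below clear capsaicin responses. This requires constant acquisition settings and a gap between noise and signal.
3. From all cells in each well, compute min(mean buffer ΔF + 3 × SD, C), and count capsaicin responses above it.
4. Report separately the percentage of buffer responses above C as mechanical sensitivity.

Then plot buffer amplitudes and uncapped cutoffs by treatment. Check that capped wells show real transients, since capping a merely noisy well creates false positives. The formula comes from one culture system, so see whether nearby values of C change your answer. Finally, because mechanical responses can pass as capsaicin responses, repeat the comparison in buffer-negative cells, bearing in mind that they are selected, and confirm with a TRPV1 antagonist.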